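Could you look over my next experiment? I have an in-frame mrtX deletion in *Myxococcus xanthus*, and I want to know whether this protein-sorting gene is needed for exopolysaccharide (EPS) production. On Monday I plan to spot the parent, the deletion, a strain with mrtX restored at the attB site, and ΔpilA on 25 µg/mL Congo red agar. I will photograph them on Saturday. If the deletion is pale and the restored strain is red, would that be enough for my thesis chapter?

It would not. Congo red in the 20–30 µg/mL range inhibits ΔmrtX more than its parent, and a thin spot can look EPS-poor. Calcofluor white and trypan blue show no EPS defect in this mutant. Restoring the gene also restores dye resistance, so your rescue would look convincing either way. A leaky outer membrane is the likely cause of the sensitivity, although envelope stress without extra dye entry remains possible.

Before Monday, pour three sets of 0.5% CTT plates with 0.5% agar: one plain, one with 50 µg/mL calcofluor white and one with 20 µg/mL trypan blue. Adjust all four strains to 3 × 10^8 cells/mL, spot 20 µL and incubate at 33°C.

On Saturday, look at growth first. Each strain should do about as well on dye as on plain agar. Otherwise, try repeating with less dye, at some risk to contrast. Then compare blue color and ultraviolet fluorescence with the parent and ΔpilA. If the deletion grows and stains normally, write "no detectable EPS defect" in your chapter.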